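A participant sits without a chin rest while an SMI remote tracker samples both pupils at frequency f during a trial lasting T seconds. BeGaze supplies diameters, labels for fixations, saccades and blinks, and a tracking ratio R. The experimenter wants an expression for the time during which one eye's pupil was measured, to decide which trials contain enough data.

The telling detail is that R comes from SMI, which does not penalize time labeled as blinking.

Divide the trial into measured time M, blink-labeled time B and other loss L, so that T = M + B + L. Only L lowers the ratio. With R as a fraction, RT is therefore roughly M + B, which overstates M by B.

Real blinks last a few hundred milliseconds, which would keep B modest. However, tracking failure also removes the pupil signal, and the detector apparently sets no maximum blink length. B can thus absorb a third of a trial while R stays near one.

It follows that M must be counted. In the analyzed eye's unprocessed samples, let N be the number with a positive diameter and no blink label. Then M = N/f, and coverage is M/T. The other eye cannot substitute, because its losses may differ.

Screen on coverage and on the longest blink, taking 5,000 ms as a lenient initial limit. Evidence on B's usual size is thin, so compare M/T with R in your recordings.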